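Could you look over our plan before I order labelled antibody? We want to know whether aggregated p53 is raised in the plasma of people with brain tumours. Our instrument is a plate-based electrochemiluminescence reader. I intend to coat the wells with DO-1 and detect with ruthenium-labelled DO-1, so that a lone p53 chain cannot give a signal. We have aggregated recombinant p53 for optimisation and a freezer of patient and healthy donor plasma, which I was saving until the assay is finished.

Thaw some of that plasma now, because it should decide which antibody you label. Healthy p53 forms dimers and tetramers, which may persist in plasma and can bridge two DO-1 molecules just as aggregates do. Whatever the reader, your donors are likely to give high signals.

Keep the DO-1 coating, but also label a small batch of PAb240. Its epitope is buried in folded p53 and exposed by unfolding, so it should largely ignore native oligomers.

Run both detectors on at least ten patients and ten donors whose blood was collected identically, with blanks on every plate. Compare the areas under the ROC curves, and adopt the detector that separates the groups while leaving donors near the blank. Expect that to be PAb240, even if it is dimmer. DO-1 may well win on your recombinant material, which cannot reveal the background from normal plasma, so use that only as a positive control.

PAb240 also binds unfolded monomers. Before calling your signal aggregates, use the same pair for pull-down and super-resolution imaging, and look for clusters larger than those from denatured monomer.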